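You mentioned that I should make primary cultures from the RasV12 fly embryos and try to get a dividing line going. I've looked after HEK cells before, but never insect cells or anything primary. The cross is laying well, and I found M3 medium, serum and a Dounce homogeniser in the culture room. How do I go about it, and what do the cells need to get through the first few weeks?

Plate crushed embryos densely, then be patient.

1. Collect embryos overnight, aiming for 50 to 100 µl packed.
2. Dechorionate in 50% household bleach for three minutes, then rinse thoroughly with sterile water in the hood.
3. Give them a few gentle strokes with the sterile loose pestle in M3 with 10% heat-inactivated serum and pen/strep, leaving small clumps.
4. Spin at 300 g for five minutes, wash twice and plate in 3 ml per T25. Start several, since yeast often claims some.
5. Keep them capped at 22 to 25°C without CO2, replacing half the medium weekly.

Twitching muscle and debris are normal, with proliferating patches following within weeks. At confluence, often three to four weeks, trypsinise and split 1:2, keeping some old medium. Freeze early passages.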